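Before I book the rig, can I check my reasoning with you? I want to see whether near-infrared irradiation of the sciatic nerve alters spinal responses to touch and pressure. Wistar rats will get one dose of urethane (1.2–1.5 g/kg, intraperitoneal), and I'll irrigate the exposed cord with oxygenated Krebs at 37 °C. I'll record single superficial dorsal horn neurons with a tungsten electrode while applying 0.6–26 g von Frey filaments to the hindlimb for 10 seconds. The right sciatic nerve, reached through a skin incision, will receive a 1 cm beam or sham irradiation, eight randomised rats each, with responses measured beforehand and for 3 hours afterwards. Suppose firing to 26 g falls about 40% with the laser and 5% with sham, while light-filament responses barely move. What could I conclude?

I'll follow the signal from skin to spike count. It could fade at receptors pressed repeatedly, along a surgically disturbed nerve, or in the cord as anaesthesia and recording quality drift. Sham rats share all of those losses, though, and fall only 5%. Rundown would have to be about eight times greater in the randomised laser group to explain your result, which is unlikely. Preserved light-filament responses also argue against losing the unit.

At the nerve, some absorbed light becomes heat, which the sham would not reproduce. Without the power and duration I can't size that, so I would measure temperature beside the nerve. Warming would affect the explanation, but the effect would still be caused by irradiation.

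I would conclude that sciatic irradiation reduces superficial dorsal horn responses to strong, probably noxious pressure by about 35 percentage points beyond sham, while largely sparing light touch, in anaesthetised rats over the period recorded. That fits preferential suppression of high-threshold afferent input, although it doesn't identify the fibres, establish a non-thermal mechanism or demonstrate pain relief in awake animals. I would book the rig.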